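Do disease genes occupy special positions in protein interaction networks? Against random genes, they seem to. However, they concentrate in biological functions that have unusual connections anyway, and controls matched for function usually narrow the gap. A difference between labelled groups may belong to something that merely accompanies the label.

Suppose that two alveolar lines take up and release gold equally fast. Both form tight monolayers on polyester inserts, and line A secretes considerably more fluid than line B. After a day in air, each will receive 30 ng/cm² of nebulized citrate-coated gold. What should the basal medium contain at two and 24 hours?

These groups differ in an accompanying trait, and any such trait that affects the readout will be mistaken for the property under test. Line identity is the label here, with surface liquid in the position of gene function. A probably builds a deeper layer, leaving its particles more dilute and farther from the cells. Expect it to lag at two hours and perhaps draw level by 24, an early gap easily misread as slower transport. The size cannot be calculated, and depth's role remains unproven.

Test the prediction by measuring depth at exposure time on about ten spare inserts per line, as 10 × collected µL / cm², in µm. At each harvest, keep two surface rinses apart from cells and basal medium. If depth is responsible, A should retain more gold in the rinses early on, and equalizing depths should shrink the lag.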